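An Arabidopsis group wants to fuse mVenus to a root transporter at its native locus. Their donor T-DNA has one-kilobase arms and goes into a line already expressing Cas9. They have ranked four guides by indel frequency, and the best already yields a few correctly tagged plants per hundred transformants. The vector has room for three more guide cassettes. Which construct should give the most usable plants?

A usable plant needs a cut followed by correct repair at both ends. Write its probability as p = c × h, where c is the chance of cutting and h is the chance of complete, precise repair given a cut.

Extra cassettes are meant to raise c. With an efficient guide, however, c may barely move while h falls, for reasons still unproven. Thus p can drop severalfold, whether the added guides are identical or different.

Junction PCR measures j = p + q, where q covers imperfect events that carry a correct junction. Since q is often much larger than p, j can stay high while p collapses.

So keep one cassette of the best guide. Estimate p from correct full-length alleles amplified with primers outside both arms. The chance of finding none in N plants is about exp(−Np), so screen 3/p for 95% odds of success. Reserve extra cassettes for poorly targeted loci.

Evidence is limited and laboratories disagree, so check any alternative's p beside the original construct.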